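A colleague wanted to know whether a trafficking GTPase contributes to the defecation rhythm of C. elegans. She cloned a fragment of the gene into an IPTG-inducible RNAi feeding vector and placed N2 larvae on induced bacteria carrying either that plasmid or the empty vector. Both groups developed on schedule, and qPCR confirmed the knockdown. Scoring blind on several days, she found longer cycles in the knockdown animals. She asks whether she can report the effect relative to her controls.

Report the knockdown against the empty-vector group as planned. Calculate the mean cycle length for each plate, take the ratio of knockdown to control within each day, and give a confidence interval across the independent repeats.

An inducible experiment needs a further reference when installing the switch has altered the gene under study. If its only copy sits behind a replacement promoter, for example, the supposed controls may be partial mutants despite normal development and mRNA. The phenotype must then be checked against wild type and a line rescued with the natively regulated gene.

Here the animals are N2, the standard wild type, and the inducible construct is in their food. The controls have both alleles under native regulation and never encounter the targeting RNA. They already supply the wild-type value, so no rescue line is needed to establish the baseline.

The ordinary RNAi cautions apply. She should check the fragment for matches to related genes and describe the result as a knockdown, since a null could be more severe.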